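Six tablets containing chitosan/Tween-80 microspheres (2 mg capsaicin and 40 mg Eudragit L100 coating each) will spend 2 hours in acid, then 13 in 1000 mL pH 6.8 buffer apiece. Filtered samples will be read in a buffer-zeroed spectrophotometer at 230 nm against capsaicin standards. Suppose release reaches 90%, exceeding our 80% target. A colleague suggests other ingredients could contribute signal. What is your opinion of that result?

Complete release gives only 2 μg/mL capsaicin, for an absorbance of roughly 0.05 at 230 nm in a 1 cm cell. The margin between 90% and 80% is therefore only about 0.005 absorbance units.

Eudragit L100 dissolves above pH 6, so it will pass through the filter at about 40 μg/mL, twenty times the capsaicin concentration. Its carboxyl and ester groups absorb weakly at 230 nm, but it needs only about 0.5% of capsaicin's absorbance per unit mass to supply that whole margin, which is quite plausible. Tween 80 and fine chitosan particles could add more. All of these push the result upwards, and zeroing on buffer removes none of them. Six tablets would simply share the bias.

Measure the samples by HPLC to separate capsaicin from the excipients, and run coated placebo tablets through both stages to establish the background.

Your colleague is right. The 90% is probably an overestimate, and it does not establish that the tablets meet the 80% target.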